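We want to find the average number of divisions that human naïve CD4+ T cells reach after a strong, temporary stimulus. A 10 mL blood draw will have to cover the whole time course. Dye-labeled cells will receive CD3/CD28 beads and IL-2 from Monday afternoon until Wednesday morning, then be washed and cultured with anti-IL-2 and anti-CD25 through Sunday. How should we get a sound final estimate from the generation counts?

Start with one founder. After i divisions it has at most 2^i descendants, so n_i live cells in that generation represent C_i = n_i/2^i founders. Summing gives S = ΣC_i, which tracks survival. Weighting each generation by its share gives the mean division number, M = Σ(i × C_i)/S.

Now multiply every count by the same survival factor. S changes, but the factor cancels from M. Losing cells evenly therefore leaves the same mean, measured less precisely. IL-2 blockade costs survival, so with a small sample Sunday's estimate may rest on very few events.

You need a way to raise S without moving M. In these cells, adding 31.6 U/mL IL-2 alongside the blockers improves survival with no detectable extension of division.

At 42 hours, remove the beads, wash twice, and replate with that dose plus 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab. Run blockers-only and plain-medium wells too, and obtain n_i daily using counting beads. Confirm that late S exceeds the blockers-only value while M matches, then read the plateau from the supplemented wells.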